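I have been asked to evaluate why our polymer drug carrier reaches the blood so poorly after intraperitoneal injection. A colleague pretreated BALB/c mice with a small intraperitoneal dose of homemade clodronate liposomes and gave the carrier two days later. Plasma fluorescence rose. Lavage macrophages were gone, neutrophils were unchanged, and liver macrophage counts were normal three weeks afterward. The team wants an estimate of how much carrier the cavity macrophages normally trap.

I cannot assign the extra plasma signal to the cavity yet. Clodronate liposomes drain into the circulation, and even 0.0625 mg can remove most Kupffer cells by the next day. Those cells also clear particles, so slower liver clearance could explain the rise. Three weeks allows replacements to hide the loss.

The evidence comes from C57BL/6 mice and a single supplier, so I need to measure our preparation's reach. I will take liver, omentum and lavage from treated and control animals at 24 hours, carrier dosing and endpoint. My Kupffer gate will be F4/80-high and CD11b-intermediate, with TIM4 read afterward. Recovered totals with fewer TIM4-positive cells would indicate replacement. In omentum, where partial loss is possible, I will compare TIM4 within CD102 subsets.

For independent evidence, I will measure carrier directly in cavity macrophages and liver from undepleted mice. Until then, I will describe the plasma increase as following depletion that probably spans several tissues, and withhold the trapping estimate.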